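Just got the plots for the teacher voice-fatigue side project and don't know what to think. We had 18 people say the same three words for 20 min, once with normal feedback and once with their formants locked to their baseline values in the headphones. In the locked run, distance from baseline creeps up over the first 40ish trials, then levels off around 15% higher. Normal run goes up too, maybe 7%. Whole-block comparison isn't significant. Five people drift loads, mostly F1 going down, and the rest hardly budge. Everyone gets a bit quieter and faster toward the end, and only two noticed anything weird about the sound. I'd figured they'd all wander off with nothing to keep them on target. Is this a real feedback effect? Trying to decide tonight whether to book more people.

It might be, but these data don't establish it, and I'd hold off on booking a full batch tonight. The effect of interest is the roughly 8 percentage points between runs. The rise with normal feedback, plus quieter and faster speech, suggests that some drift comes from repetition or tiredness.

I wouldn't expect everyone to wander off. People still have somatosensory feedback and some bone-conducted sound, and they differ in how much they rely on hearing, so a modest rise and plateau is plausible. The lock may also be only partial, since tracking and filtering are imperfect, leaving deviations they could still steer by.

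I'd do these checks tonight, in this order:

- Plot each person's locked-minus-normal difference after trial 40, with the group confidence interval. Whole-block averaging dilutes a gradual effect, though this window is exploratory because you chose it after looking.
- See whether the same five drift in the normal run, or mainly in whichever run came second. Either points toward fatigue or habit. Check whether they include the two who noticed.
- Plot their F1 against loudness and duration. Quieter, faster speech often means less jaw opening and lower F1. Inspect a few late spectrograms too, since soft or creaky voices get mistracked.
- Compare their locked targets with their natural vowels at the start of that run. A target with F1 too high would push production downward, and a tight lock would never signal that they had corrected enough.
- Measure how tight your lock was. Track headphone and microphone audio offline, since logged targets show only what was requested, and divide each person's mean heard distance from baseline by their mean produced distance. Well above 0 means variability was only reduced, and 1 or more means the lock failed and needs fixing before you book anyone.
- Separate movement of each vowel's center from scatter around its current center. Distance from baseline mixes the two, and loss of precision should show up as scatter.

If the difference survives and is specific to the locked run, book a fresh sample with the late window fixed in advance. Size it from the SD of the paired differences; a standardized effect of 0.5 needs about 34 people for 80% power. Counterbalance on separate days, cue loudness and pace, and retest the five to see whether their drift repeats. If it tracks loudness or run order instead, I'd stop recruiting for this design.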